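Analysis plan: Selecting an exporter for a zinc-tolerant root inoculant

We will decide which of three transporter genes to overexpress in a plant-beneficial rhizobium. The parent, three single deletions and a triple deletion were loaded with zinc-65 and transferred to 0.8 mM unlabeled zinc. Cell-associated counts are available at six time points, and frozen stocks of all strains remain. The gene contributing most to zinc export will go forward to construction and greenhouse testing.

Ranking genes by efflux lost at one shared chase concentration is customary, but that dose may overload sensitive deletions, slowing label release and exaggerating their genes' contributions. We will therefore measure every strain's half-inhibitory concentration and repeat the chase at several doses, starting near a tenth of that value with zinc still greatly exceeding tracer. ICP-MS will give total zinc before and afterward. Doses that slow label loss while total zinc soars will be excluded. Because this effect is thinly documented, these checks will decide which shared dose supports the ranking.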